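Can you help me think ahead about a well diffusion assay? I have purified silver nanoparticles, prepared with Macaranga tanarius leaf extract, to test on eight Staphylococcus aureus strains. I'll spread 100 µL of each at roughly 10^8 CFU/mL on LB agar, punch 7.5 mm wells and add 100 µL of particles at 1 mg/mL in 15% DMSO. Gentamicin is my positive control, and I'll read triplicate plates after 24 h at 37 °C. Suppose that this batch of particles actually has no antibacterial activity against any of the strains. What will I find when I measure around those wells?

It helps to follow what goes into each well, which is 100 µg of particles and 15 µL of DMSO in water. The liquid soaks into the agar, while many of the particles stay at the well wall or move only a short distance, especially if the salt in LB aggregates them. Any clear zone needs something to reach an inhibitory concentration in the surrounding agar before the lawn establishes itself.

The DMSO does travel, and 15% held constant in broth could suppress S. aureus. Here, though, it starts falling immediately. Spreading just 3 mm beyond the rim of a well in 4 mm agar dilutes it to roughly 3%, and it keeps dispersing over the following hours. To leave a zone, it would have to kill quickly or remain at around 10% for much of the incubation, and it should do neither. A well of 15% DMSO alone is worth including to document that.

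Leftover silver ions or leaf phenolics could also diffuse out and inhibit growth. However, your purification should have removed most of the soluble material, and enough release from the particles to clear a lawn would count as activity of the batch, which you have supposed is absent. The retained particles may leave a brown or grey rim, but you can distinguish that from inhibition because bacteria will be growing over it.

You should find confluent growth right up to the edge of the particle wells for all eight strains. Record that as no inhibition, meaning a 0 mm margin, or 7.5 mm if your diameter convention includes the well. Gentamicin should give clear zones on the susceptible strains, and the DMSO wells should look like the particle wells apart from any staining.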